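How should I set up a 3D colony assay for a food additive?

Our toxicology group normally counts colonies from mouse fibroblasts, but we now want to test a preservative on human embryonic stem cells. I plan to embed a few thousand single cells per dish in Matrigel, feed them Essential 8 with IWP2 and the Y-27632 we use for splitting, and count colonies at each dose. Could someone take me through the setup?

The most important change is to include serum albumin at seeding. Y-27632 protects dissociated cells on a flat surface, but many still die when scattered through a gel in Essential 8, which lacks albumin. Even your untreated dishes would undercount the cells able to form colonies. Using both additives brings survival close to that with CloneR, although the mechanism is untested.

1. For 10 mL of seeding medium, dissolve 100 mg human or bovine serum albumin in complete Essential 8 and filter-sterilise. Add 10 µL of 10 mM Y-27632 and 10 µL of 2 mM IWP2. This gives 1%, 10 µM and 2 µM respectively. You can substitute 10% CloneR for the albumin and Y-27632, but keep IWP2 to suppress mesoderm.
2. Suspend about 3,000 cells in 100 µL of this medium, mix with 100 µL Matrigel and place in a 35 mm dish.
3. Allow 30–60 minutes at 37°C for setting, then add 3 mL seeding medium.
4. After 24 hours, switch to medium without albumin or CloneR. Continue IWP2 throughout. Retain Y-27632 initially, since the best withdrawal time is unsettled.
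5. Count on day 5. Percentage cloning efficiency is 100 × colonies / cells seeded.
6. Look for single-layered rosettes with one Ezrin-lined lumen, which starts forming around day 3. They should express OCT4, SOX2, NANOG and OTX2, but not TBXT.
7. Embed a mixture of fluorescent and unlabelled cells in a spare dish. Mosaic colonies indicate aggregation.

Support for this recipe is limited, other labs report mixed results, and the doses are working values. Before testing your preservative, compare Y-27632 alone, albumin alone, both and CloneR in triplicate. If survival stays low, try supplementing for all five days. Use one albumin schedule across all doses, because albumin can bind test compounds.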